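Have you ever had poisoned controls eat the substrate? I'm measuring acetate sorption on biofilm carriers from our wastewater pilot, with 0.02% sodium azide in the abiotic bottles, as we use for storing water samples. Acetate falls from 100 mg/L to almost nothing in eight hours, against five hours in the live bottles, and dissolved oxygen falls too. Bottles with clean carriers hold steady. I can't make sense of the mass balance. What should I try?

Your poisoned biofilm is almost certainly still respiring, given the oxygen loss and steady clean carriers. A storage dose of azide often fails against dense wastewater biofilm, so the missing acetate was oxidised or stored in cells.

I'd pasteurise the carriers at 70 to 80°C for 30 to 60 minutes, rinse, and measure sorption promptly, sampling over one to two hours. Include killed carriers without acetate to correct for leaching, and filter samples immediately. Accept the control only if oxygen holds steady and acetate plateaus.

Heat alters the matrix, so cross-check with unheated carriers at 4°C in azide, applying the same test. Established biofilms can need several percent and yours may differ, so titrate from 0.5 to 10% (w/v), pretreating for two hours. That much salt can alter sorption, so match it with NaCl in the pasteurised bottles. These amounts are potentially lethal, so use a fume hood and never acidify the samples. If activity persists, autoclave fresh, azide-free carriers.

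Expect very little true sorption, since acetate and biofilm are both negatively charged at neutral pH.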